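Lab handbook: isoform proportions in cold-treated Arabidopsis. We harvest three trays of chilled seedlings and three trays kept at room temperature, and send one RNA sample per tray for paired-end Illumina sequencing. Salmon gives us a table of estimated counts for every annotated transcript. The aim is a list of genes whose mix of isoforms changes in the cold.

A quick satuRn run could wrongly suggest nothing changes, because it detects little with three to five replicates.

1. Rerun Salmon with Gibbs resampling and import with catchSalmon to measure read ambiguity.
2. Compute `catch$counts / catch$annotation$Overdispersion`, removing the variance that ambiguity adds.
3. Filter, normalize, and run glmQLFit and diffSplice (edgeR 4.6+) for greater power with controlled false discoveries.
4. Reuse divided counts only for limma or gene-level DEXSeq. Division worsens satuRn's rankings, so give it raw counts. DRIMSeq barely benefits.

Evidence is mixed, so check that P-value histograms are flat apart from a peak near zero.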